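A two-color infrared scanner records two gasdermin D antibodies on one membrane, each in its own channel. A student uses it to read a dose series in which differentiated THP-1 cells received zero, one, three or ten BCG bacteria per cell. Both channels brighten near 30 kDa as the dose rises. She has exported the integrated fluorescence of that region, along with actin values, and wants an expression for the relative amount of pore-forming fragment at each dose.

Start with what produces the fluorescence. Mycobacterial infection of THP-1 cells can yield two gasdermin D fragments at 30–32 kDa, of which only the upper matches the pore-forming one. Call the matching signal C and the other X. A region enclosing both reports

S = C + X = C(1 + X/C).

The overestimate is therefore 1 + X/C, which is twofold for equal bands. If C is zero, X alone gives a false positive. Dividing by actin leaves this factor intact, and X/C need not be constant across doses.

The second antibody can also bind both fragments, so its channel supplies another sum. Agreement supports a gasdermin D origin but cannot isolate C. That requires physical separation and a marker for C, which leads to the procedure.

1. Generate the marker by exposing differentiated THP-1 cells to 100 ng/mL LPS for four hours and then 20 µM nigericin for 30 minutes.

2. Separate 20 µg each of marker, infected and time-matched uninfected lysates on one 12% Bis-Tris gel. Resolve differences of 1–2 kDa and scan below saturation.

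3. Assign C by co-migration with the marker, using a mixed lane to settle doubtful alignment. Keep X as a separate, unassigned measurement.

4. Calculate F = (C/actin at each dose)/(C/actin without infection). If the denominator is at background, report C/actin.

When a well-resolved lane contains only the aligned band, S equals C and ordinary densitometry holds. The doublet is thinly documented and known from one cell line, so check for it in each system.

Nothing in this derivation makes X inactive or makes F a measure of pores. Linking F to virulence requires a nonpathogenic comparator such as M. smegmatis, which can also yield both bands. Linking it to death requires LDH or dye measurements after gasdermin D knockout or inhibition, with comparable bacterial uptake and an inhibitor that still blocks LPS plus nigericin killing after an equal incubation.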